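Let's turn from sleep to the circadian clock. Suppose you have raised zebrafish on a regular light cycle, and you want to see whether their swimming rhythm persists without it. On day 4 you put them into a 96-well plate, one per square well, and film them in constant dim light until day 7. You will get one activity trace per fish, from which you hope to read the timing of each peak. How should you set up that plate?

You should seal it with clear adhesive qPCR film. I know you are worried about oxygen, but experience with larvae this young shows no evident harm.

Think about the alternative. Open wells dry down, and if a tenth of the water goes, the salts rise by about eleven percent. Then you arrive with a pipette, dilute them suddenly, and startle the fish. You have given your clock experiment a daily cue! Sealed larvae are also said to keep up their behavior better. Stable salt may be why, though that is untested and the gain has no number attached.

So fill to the rims, dry them, and press the film around each well. Bubbles can fool the tracker, so load spare fish and drop any well with a bubble or leak, looking both before and after the run. Tune detection with the film in place, hold 28.5 °C, and leave everything shut.

To check the benefit yourself, run sealed and refilled siblings under normal lighting. If you want cycles beyond day 7, pilot that first.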